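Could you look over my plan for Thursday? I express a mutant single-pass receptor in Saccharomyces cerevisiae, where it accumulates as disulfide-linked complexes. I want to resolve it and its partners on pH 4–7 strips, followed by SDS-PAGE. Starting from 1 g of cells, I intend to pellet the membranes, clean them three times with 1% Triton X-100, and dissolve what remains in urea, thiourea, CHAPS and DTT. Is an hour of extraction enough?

Skip the Triton washes, and an hour is a sensible extraction time. Non-ionic detergent can drive membrane-embedded aggregates into larger masses that need SDS or guanidine with reductant. Your cleanup therefore risks leaving the receptor in the final pellet, looking inherently insoluble.

Break the cells in detergent-free buffer and remove debris at just 800 × g for 5 minutes. Pellet the membranes for 45 minutes at 16,000 × g and 4°C. If you want a rinse, use plain lysis buffer. Resuspend straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine within this mixture. Give it your hour at room temperature, spin for another 45 minutes at 20°C, and bring the supernatant to 0.5% ampholytes.

This advice rests on limited, qualitative evidence, so check before committing strips. Boil the leftover pellet in 4% SDS with DTT and blot it beside the same proportion of extract. Most of the receptor should be in the extract.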